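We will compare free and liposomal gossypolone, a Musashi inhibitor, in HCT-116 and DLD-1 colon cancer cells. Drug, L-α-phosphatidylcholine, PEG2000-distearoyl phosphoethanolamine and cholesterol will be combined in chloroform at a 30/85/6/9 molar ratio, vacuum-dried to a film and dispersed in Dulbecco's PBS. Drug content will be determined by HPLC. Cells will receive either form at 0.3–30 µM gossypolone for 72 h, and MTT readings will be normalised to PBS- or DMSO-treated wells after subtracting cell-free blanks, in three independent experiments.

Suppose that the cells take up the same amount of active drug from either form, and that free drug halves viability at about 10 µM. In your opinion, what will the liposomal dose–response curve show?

With equal uptake of active drug, the curves can separate only if something else differs between the treatments or their controls. The main difference is the lipid, which is present in liposomal wells but absent from their PBS reference, so any carrier toxicity would not cancel on normalisation.

The formulation contains 100 moles of lipid per 30 of drug. At 10 µM gossypolone, cells therefore receive about 33 µM lipid, and at the top dose about 100 µM, or roughly 0.09 mg/mL, including 6 µM PEG-lipid. Phosphatidylcholine, cholesterol and PEG-DSPE form a non-cationic carrier that cultured cells generally tolerate well at these levels. To move the midpoint substantially, it would have to suppress growth by tens of percent at only 33 µM, which is unlikely. Empty liposomes would confirm this, but their absence does not change the prediction.

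The readout could also differ, since cell-free blanks correct for turbidity or direct MTT reduction only to the extent that their contents match, and cannot correct for lipid effects on cellular formazan handling. At these lipid concentrations, such effects should be small beside a 50% loss of signal. Likewise, the free drug's solvent effect should cancel against matched DMSO wells, provided that DMSO is kept low and constant. Dosing by HPLC content accounts for drug lost during preparation.

The liposomal curve should therefore closely overlap the free-drug curve in both lines, with little effect at the lowest doses, about 50% viability near 10 µM and a greater reduction at 30 µM. That loss of viability can reasonably be credited to gossypolone, with no appreciable gain or loss of potency from encapsulation.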